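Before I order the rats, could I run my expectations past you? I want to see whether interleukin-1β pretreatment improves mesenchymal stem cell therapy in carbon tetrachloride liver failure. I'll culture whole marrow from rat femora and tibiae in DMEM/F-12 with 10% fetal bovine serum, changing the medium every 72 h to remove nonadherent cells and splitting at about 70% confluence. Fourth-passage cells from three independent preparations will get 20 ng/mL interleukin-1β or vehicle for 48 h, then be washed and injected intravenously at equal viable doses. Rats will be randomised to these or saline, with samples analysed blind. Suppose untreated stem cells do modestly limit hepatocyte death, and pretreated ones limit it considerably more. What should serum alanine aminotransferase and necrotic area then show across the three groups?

The material starts as whole marrow, so the first question is what remains alongside the stromal cells. Medium changes discard most blood-lineage cells, but macrophages adhere and respond to interleukin-1β. To explain the benefit, they would have to persist as an appreciable fraction of the dose. In rat cultures, stromal cells generally outgrow them, and firmly attached macrophages tend to be left behind at each trypsinisation. By passage four they are likely to be a few percent at most, as a rough estimate. Staining for CD45 and CD11b alongside CD90 and CD29 would document this, but contamination is unlikely to drive the result.

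After pretreatment, the cytokine could travel with the cells. However, a few washes should dilute 20 ng/mL by roughly a thousandfold or more, leaving picogram amounts of free protein that a rat would rapidly clear. The injected cells will then largely lodge in the lungs, with only a minority reaching the liver. That limits claims about engraftment, but secreted factors can act from a distance, and the supposed protection already includes these losses.

The final numbers come from dying hepatocytes, which release alanine aminotransferase into blood and leave necrotic tissue behind. The enzyme is cleared over hours to days, and can fall misleadingly when few hepatocytes remain or the peak has passed. Reversing the ranking would require near-total destruction or late sampling. A common sampling time in the acute phase, roughly 24 to 72 hours after injury and allowing time for the cells to act, makes this unlikely, and histology provides a cross-check.

Both serum alanine aminotransferase and necrotic area should therefore be highest with saline, modestly lower with vehicle-treated cells, and clearly lowest with interleukin-1β-pretreated cells. The two measures should agree in order, though not necessarily in proportion, and the modest gap between saline and untreated cells will be the hardest to resolve.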